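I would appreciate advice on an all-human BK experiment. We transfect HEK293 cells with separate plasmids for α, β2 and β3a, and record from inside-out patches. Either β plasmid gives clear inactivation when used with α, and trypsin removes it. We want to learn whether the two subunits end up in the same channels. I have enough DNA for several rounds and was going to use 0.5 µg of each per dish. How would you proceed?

Currents reflect the subunits that get incorporated, whose proportions can differ greatly from those delivered. In oocytes, equimolar human β2 and mouse β3a give essentially β2 currents, although that β3a is effective alone and inactivates two to three times faster.

Your bias could differ, so measure it. Hold β2:α near 1:1, and try 4-, 8-, 12- and 24-fold β3a excesses alongside your equal mix. Keep plasmid stocks, cell batch and total DNA constant. Describe the effective β2 share as p = sQ2/(sQ2 + Q3), with plasmid doses Q2 and Q3 and one common factor s.

Digest patches fully with timed 0.05 mg/ml trypsin pulses in zero calcium, measuring steady current at +160 mV in 10 µM calcium between pulses. Normalize to the endpoint to get f.

Human β3a inactivates more slowly and less completely than mouse β3a, so use your own controls and allow for current present before digestion. Fit them to f = [1 − exp(−t/τ)]^n, confirming distinct time constants and n near four.

Taking a = exp(−t/τ2) and b = exp(−t/τ3), compare mixing, f = [1 − pa − (1 − p)b]^4, against segregation, f = p(1 − a)^4 + (1 − p)(1 − b)^4. Fit all ratios together, and favor a model only if one s describes them all.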